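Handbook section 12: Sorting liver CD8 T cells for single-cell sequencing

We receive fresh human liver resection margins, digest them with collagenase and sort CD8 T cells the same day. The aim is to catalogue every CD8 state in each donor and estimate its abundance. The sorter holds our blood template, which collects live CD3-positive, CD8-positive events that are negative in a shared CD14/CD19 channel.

Change the template before sorting, because discarded cells cannot be recovered computationally.

1. Move CD14 to its own low-spread channel, leaving CD19 in the dump. Liver CD8 T cells can carry CD14, apparently acquired from myeloid neighbours. Excluding them removes strong cytokine producers enriched for residency markers, often nearly a tenth of CD8 cells and occasionally almost half.
2. Block Fc receptors and choose an Fc-silenced CD14 antibody to limit false staining.
3. Gate lymphocytes, strict singlets, live cells, then CD45-positive, CD19-negative, CD3-positive, CD8-positive events. Scatter and CD3 already remove monocytes.
4. Collect this entire gate, so the library represents both subsets.
5. Record the CD14-positive fraction against a fluorescence-minus-one control. Labs disagree on its size, so only your measurement shows what the old template would lose.
6. Check that these events match other CD8 cells in size, CD45 and T-cell receptor staining, because doublets can mimic them.
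7. Do not dismiss the staining if CD14 transcripts are absent, since acquired protein needs no RNA.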